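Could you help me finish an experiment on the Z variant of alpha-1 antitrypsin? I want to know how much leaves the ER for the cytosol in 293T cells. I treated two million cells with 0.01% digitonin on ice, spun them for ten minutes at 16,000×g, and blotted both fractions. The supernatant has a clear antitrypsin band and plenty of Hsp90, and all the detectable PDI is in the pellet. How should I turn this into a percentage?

Most people would divide supernatant by total, but that gives only an upper bound on free antitrypsin extracted. Transport vesicles remain suspended at 16,000×g, and ER-resident PDI can miss them.

Respin fresh supernatant at 100,000×g for 30 minutes at 4°C, and confirm that the vesicle marker ERGIC-53 is removed. Treat aliquots of both supernatants with 0.3 mg/ml trypsin for an hour at 4°C, with and without Triton X-100. Enclosed protein is digested only with detergent. Using equal cell equivalents, report final supernatant divided by final supernatant plus both pellets.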